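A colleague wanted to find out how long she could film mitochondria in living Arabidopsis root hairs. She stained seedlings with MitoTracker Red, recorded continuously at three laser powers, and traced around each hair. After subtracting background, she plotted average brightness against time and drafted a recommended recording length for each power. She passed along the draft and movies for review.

These recording lengths may be too generous. Illumination can drive this dye from mitochondria into the endoplasmic reticulum, where her outlines would still count it. Whether root hairs behave this way needs checking with a reticulum marker.

She should threshold mitochondria anew in each frame, verify the selections visually, and normalize their background-corrected mean to its initial value. Each recording limit should be where that curve falls by 20%. Staining outside mitochondria and organelle swelling need separate plots. If the label stays put and both intensity curves agree, her original analysis stands.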